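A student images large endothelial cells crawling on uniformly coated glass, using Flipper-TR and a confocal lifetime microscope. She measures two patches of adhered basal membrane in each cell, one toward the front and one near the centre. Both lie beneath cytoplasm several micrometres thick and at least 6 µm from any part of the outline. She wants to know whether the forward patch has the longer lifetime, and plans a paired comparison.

**1. When can subtracting two regions give a false impression of a tension gradient?**

Trouble arises when one region includes the outer 1–2 µm of a cell on glass. That strip reads high whether or not it protrudes, apparently because the optical section captures unadhered membrane, whose lifetime is about 0.25 ns longer. One must then measure beyond the strip or use a reference edge that also contains it.

**2. Does that concern apply to her patches?**

It does not. Both are at least 6 µm inside the outline, and the thick cytoplasm keeps the upper surface out of the section. She is comparing adhered membrane with adhered membrane, so her plan is sound.

**3. How should she finish the analysis?**

She should calculate Δτ = τ(forward) − τ(central) for every cell, using the same lifetime fitting settings. She can then report the mean paired difference and its confidence interval across independent preparations. A reliably positive value shows a longer lifetime at the forward patch, which generally means higher tension there.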